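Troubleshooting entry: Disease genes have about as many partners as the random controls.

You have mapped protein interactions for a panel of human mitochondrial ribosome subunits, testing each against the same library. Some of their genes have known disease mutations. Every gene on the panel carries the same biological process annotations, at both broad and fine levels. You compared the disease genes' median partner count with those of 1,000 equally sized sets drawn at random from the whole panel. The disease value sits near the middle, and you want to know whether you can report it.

Report the result as it stands. The random draws are a suitable control here.

Random controls mislead when disease genes concentrate in functions that are less common in the control pool. Functions have their own network positions, and genes with many functions tend to have more partners, so the comparison can mistake a difference in function for a feature of disease. In that case, you would swap genes in and out of each control set until its annotation counts matched those of the disease set.

On your panel, every gene has the same annotations. Any draw of the right size already has exactly the disease set's functional composition, and no swap could improve it.

Calculate p as the fraction of random sets with a median at least as extreme as the observed one. State that you detected no difference in partner count within this panel, and show the spread of the random medians so that readers can judge how large a difference you might have missed. Limit the conclusion to these subunits.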